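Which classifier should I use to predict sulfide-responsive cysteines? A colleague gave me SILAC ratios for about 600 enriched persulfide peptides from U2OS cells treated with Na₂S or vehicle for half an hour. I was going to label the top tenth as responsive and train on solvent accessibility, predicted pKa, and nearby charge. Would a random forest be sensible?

Validate your labels first. Brief Na₂S treatment can increase practically no sites, even when polysulfide or hours with a slow donor increases most, so your top tenth could be measurement error.

Ask for a replicated pilot comparing Na₂S and Na₂S₄ with vehicle, normalized to unenriched input. If only Na₂S₄ shifts the ratios, train on those and call the outcome polysulfide susceptibility. If neither does, the assay needs attention.

Do run that test, because the literature is mixed. Elsewhere, sulfide salts can boost total persulfidation over 1 to 24 hours, and the discrepancy's cause is untested.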